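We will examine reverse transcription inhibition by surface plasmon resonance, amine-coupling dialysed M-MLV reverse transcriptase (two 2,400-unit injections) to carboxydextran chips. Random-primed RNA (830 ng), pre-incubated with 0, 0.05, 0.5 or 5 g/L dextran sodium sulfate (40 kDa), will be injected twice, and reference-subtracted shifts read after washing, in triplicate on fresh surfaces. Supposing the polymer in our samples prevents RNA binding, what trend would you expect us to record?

Dextran sulfate is a polyanion that can occupy the enzyme's nucleic acid binding surface, and SPR registers any bound mass. Polymer that displaces RNA could therefore contribute a signal of its own, which reference subtraction would not remove.

To hide the inhibition, however, the retained polymer would have to give about as much signal as the RNA it replaces. A DSS chain is 40 kDa, whereas an RNA of 1,000 to 2,000 nucleotides is roughly 330 to 660 kDa. Even allowing for a long RNA contacting several enzymes, exchanging it for DSS should leave considerably less mass on the chip. The negatively charged carboxydextran discourages nonspecific adsorption of the polymer, and reading after washing removes the bulk refractive index jump from the concentrated solutions. Bound DSS should therefore leave a modest residual signal without changing the direction of the result.

The expected trend is a shift that decreases as DSS increases. RNA alone should give the largest response, with the second injection adding more if sites remain free. The response should be lower at 0.05 g/L and lowest at 0.5 and 5 g/L. These doses correspond to about 1.25, 12.5 and 125 µM polymer, so competition may already be strong at the first dose, and the upper two may share a low plateau. That plateau need not reach zero for the result to support inhibition of RNA binding.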